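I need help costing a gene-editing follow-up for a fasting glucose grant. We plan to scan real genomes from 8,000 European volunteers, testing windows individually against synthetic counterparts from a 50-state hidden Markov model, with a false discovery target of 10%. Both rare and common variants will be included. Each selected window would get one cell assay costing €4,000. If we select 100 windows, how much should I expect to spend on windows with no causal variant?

Most people would multiply 100 by 10% and set aside €40,000. That trusts the synthetic controls, called knockoffs, to deliver their target. In simulated European-like sequences with individually tested windows, 50-state hidden Markov knockoffs exceed it for both variant classes. Whether real genomes behave likewise remains open, but if yours do, that allowance is too small.

Base the budget on a simulation.

1. Take a typical 200 kb region of your genotypes, prepared as usual, and simulate a few hundred traits with known causal variants.
2. Run the full pipeline on each. Record the fraction of selected windows with no causal variant, using zero for empty selections.
3. Average separately for rare and common variants. If hardly anything is selected, strengthen the signal and repeat.
4. If both averages are at or below 10% within simulation error, keep the €40,000. Otherwise, multiply each class's hit count by its simulated rate, add the products, and multiply by €4,000.

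If that is unaffordable, try sequential regression knockoffs, which hold the target in thinned European-like simulations.

1. Keep one variant per cluster at |r| > 0.75. Hits then implicate whole clusters, so design assays accordingly.
2. Regress each variant in turn on its most correlated neighbours (at most 20, within 100 kb, |r| > 0.05) and their existing knockoffs. Add permuted residuals to the fitted values, creating five sets jointly.
3. Score real and knockoff windows identically by −log10(p), adjusting for the top 10 ancestry principal components.
4. Take each window's top score minus the median of the rest as its margin. Among margins of at least t, count R real winners and K knockoff winners. Select real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ 0.10.

Put the new pipeline through the same simulation, and cost the grant from the rates it achieves.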